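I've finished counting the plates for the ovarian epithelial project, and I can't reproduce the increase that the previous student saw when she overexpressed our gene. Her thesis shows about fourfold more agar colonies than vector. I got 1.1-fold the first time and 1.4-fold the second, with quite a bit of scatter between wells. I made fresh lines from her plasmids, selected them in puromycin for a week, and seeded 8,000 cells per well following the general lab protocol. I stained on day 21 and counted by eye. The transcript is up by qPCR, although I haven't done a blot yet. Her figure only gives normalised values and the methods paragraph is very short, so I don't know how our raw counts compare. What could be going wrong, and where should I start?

My first suspicion is that your lines make less protein than hers did. A raised transcript doesn't guarantee much protein, and puromycin selection can leave you with mostly low expressers. Do the blot before setting up more agar, ideally beside her frozen cells or lysate, and sequence the plasmid if expression is weak or the band is the wrong size. If the construct is sound, make fresh lines and use them early.

Meanwhile, look for her notebook, raw counts and plate images. Fourfold could mean 20 colonies against five, and those records will help you separate the other likely causes:

- Your parental cells may differ from hers. Ovarian epithelial lines can drift with passage, and a higher vector background would shrink the ratio. Thaw an early vial, and check identity and mycoplasma.
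- You may be scoring differently. Counting small clusters can hide an effect on large colonies, so photograph your plates if you still have them and recount blind at fixed cutoffs, such as 50 and 100 µm.
- The assay may be too noisy. Clumps give false colonies and hot agar kills cells. Strain the cells, cool the agar to about 40°C before mixing, and plate promptly from a master mix, using roughly 0.35% over a 0.6% base. Feed twice weekly, and match her serum and supplements if you can.

For the next run, compare her vector and overexpressing lines with yours, with at least three wells each and a known transformed line as a positive control. If only her pair shows the effect, the difference is in the cells. If the positive control grows poorly, fix the assay first. If her lines are gone, remake the pair from the earliest parental stock.

Should you still get 1.1 to 1.4-fold across three independent experiments with good expression and working controls, take that to your supervisor as a result. The original effect may be smaller or more conditional than it looked.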